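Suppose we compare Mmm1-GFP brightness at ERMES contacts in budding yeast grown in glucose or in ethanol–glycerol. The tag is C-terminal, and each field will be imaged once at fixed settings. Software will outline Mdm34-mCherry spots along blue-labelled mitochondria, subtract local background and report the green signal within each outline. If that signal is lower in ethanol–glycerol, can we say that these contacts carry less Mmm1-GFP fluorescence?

Cumulative bleaching is little concern, since every field receives the same single acquisition. A subtler question arises whenever a label's signal is assigned to one kind of object, because other kinds may bear it too. Thus the G42 reporter, a guide to fast-spiking neurons in mouse neocortex, leads the electrode to quite different cells in piriform cortex.

For that error to occur, the ambiguous label must choose what gets measured. Tagged Mmm1 would be a poor chooser: in about a quarter of cells it forms foci with no mitochondrion or partner subunit, and these would enter the average as contacts.

Here, however, green fluorescence chooses nothing. Every outline is an Mdm34 spot on a mitochondrion, and the stray foci meet neither condition. Run the comparison as planned. A reproducible decrease can be reported as less Mmm1-GFP fluorescence per ERMES contact.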